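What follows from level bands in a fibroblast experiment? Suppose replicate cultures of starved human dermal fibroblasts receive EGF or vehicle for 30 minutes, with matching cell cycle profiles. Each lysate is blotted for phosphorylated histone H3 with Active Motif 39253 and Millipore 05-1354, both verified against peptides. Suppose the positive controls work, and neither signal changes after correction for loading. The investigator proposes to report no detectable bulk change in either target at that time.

Start from how a band arises. Its intensity reflects the amount of the form that an antibody recognizes, multiplied by loading and a factor peculiar to that antibody. Dividing by a loading control and then by the antibody's own vehicle mean cancels those factors, leaving the fold change in that form.

For 39253, the form is S10ph without neighbouring lysine-9 dimethylation. A level band therefore says nothing about H3K9me2S10ph. This matters in starved IMR90 fibroblasts, where the dual mark carries the detectable rise after 30 minutes of EGF. Because laboratories obtain differing results, it follows that one should check one's own cells by measuring both forms in the same lysates.

Here that requirement is already met, since 05-1354 recognizes H3K9me2S10ph. A detectable rise hidden from the first antibody would have appeared with the second, and the controls show that both work. Blots could overlook a weak, brief or local change, but the proposed statement covers only detectable bulk change at one time. The investigator should report the result as proposed.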